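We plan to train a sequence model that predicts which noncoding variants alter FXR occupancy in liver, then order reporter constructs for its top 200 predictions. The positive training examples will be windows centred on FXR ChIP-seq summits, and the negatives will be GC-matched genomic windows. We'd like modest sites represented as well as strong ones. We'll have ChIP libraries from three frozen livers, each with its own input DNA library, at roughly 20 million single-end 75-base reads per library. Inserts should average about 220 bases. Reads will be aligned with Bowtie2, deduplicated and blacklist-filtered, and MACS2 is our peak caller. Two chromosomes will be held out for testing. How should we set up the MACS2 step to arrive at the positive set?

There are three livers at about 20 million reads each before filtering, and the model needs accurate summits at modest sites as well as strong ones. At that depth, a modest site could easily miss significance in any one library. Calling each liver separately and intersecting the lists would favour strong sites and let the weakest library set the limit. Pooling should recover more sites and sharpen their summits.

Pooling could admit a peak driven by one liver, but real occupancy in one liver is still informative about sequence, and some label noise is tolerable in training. That tolerance ends if noise makes up much of the set, so what decides whether a marginal site is called? It depends on the local background, which MACS2 estimates from the input when one is supplied and from neighbouring ChIP reads otherwise. An input that is thin where ChIP background is high lowers the bar. It could thus add flat peaks as well as remove artefacts. Read counts alone cannot tell me which effect will dominate, but a second run can.

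I would run callpeak on the three pooled ChIP files once with the inputs and once without. Both runs would use --nomodel, --extsize 220, -q 0.05, --call-summits and the same genome size, with --keep-dup all because each library is already deduplicated.

Summits supported by both runs become positives. Peaks unique to either run must pass two checks to join them. Each must stand clearly above its flanking ChIP coverage with no corresponding spike in the input, and each group must carry FXR motifs more often than matched random windows, judged outside the test chromosomes. If the input mainly adds flat, motif-poor calls, those stay out however many there are. I am fairly confident in this procedure, although it may lose some of the faintest real sites.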